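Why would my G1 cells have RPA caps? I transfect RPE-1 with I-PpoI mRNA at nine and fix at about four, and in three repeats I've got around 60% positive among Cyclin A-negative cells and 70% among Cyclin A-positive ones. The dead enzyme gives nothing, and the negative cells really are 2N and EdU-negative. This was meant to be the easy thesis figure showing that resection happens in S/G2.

They're probably real, and you're fixing too late. Resection of rDNA is largely confined to S/G2 for the first two hours after transfection, but appears in G1 from about four, so by seven both groups can be positive. Continued cutting may create persistent breaks that even G1 cells resect, though that's unproven. Your dead enzyme and cell cycle controls already deal with the obvious artefacts.

Fix at 0, 1, 2, 4 and 6 hours, or at two if you can only manage one. Confirm comparable cutting in both groups with γH2AX, then plot the RPA-positive fraction of damaged cells, counting early foci inside nucleoli too. If the curves separate and then converge, that's your figure: prompt resection in S/G2, with late G1 signal reported separately.

Some cells could also have been cut in G2 and divided. That's unlikely to explain 60% in checkpoint-proficient RPE-1, but you can test it by arresting with 1 µM palbociclib for 24 hours and transfecting with the drug still present.

RPA alone also doesn't prove resection, since it can bind the displaced strand of R-loops. Label with 10 µM BrdU for about 24 hours before any arrest, then stain without denaturation. BrdU at G1 caps that falls along with RPA after CtIP knockdown or mirin would make a good case. If RPA persists, see whether RNase H1 overexpression removes it.

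For a fallback figure, use breaks elsewhere in the genome. Give 5 to 10 Gy, or neocarzinostatin if you have no irradiator, then pre-extract and fix two to four hours later. RPA foci should strongly favour S/G2. Keep the I-PpoI result as the neighbouring panel, and measure RPA intensity per cap in your existing images, since positive/negative scoring could hide heavier resection in S/G2.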